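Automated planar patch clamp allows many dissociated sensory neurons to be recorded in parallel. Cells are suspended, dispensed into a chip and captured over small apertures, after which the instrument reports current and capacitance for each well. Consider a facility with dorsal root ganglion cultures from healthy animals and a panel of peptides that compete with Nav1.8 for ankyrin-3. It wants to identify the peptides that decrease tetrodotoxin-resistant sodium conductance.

Most operators would incubate the cultures with peptide, harvest them and fill as many wells as possible. That gives a precise measurement in a state where active peptides do almost nothing. The reduction emerges after sensitization or injury, probably because ankyrin retains the extra surface channels delivered by protein kinase A signaling. Higher throughput cannot replace that stimulus, so build it into the run.

1. Find peptide concentrations that are harmless to stimulated neurons. Treat cultures with peptide or scramble 24 hours before the run.
2. Harvest gently, keeping the peptides present. Reserve a minority of each suspension as unstimulated controls.
3. Incubate the remainder with 250 µM 8-Br-cAMP for 30 minutes at 37°C, timed to finish as the chip is loaded. Prepare a separate batch for each chip, since cells waiting in a reservoir may lose their sensitization.
4. Put stimulated scramble and unstimulated controls on every chip, and keep the delay to recording short and uniform.
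5. Use sodium-isolating solutions with 500 nM tetrodotoxin. Enrich for neurons under 30 µm, and apply the same seal and capacitance criteria to all wells.
6. Hold at −70 mV, compensate 60–80% of series resistance, and run 100 ms pulses from −60 to +60 mV, 10 mV apart.
7. Divide each peak current density by its test voltage minus the sodium reversal potential to obtain conductance.
8. Require stimulated scramble to exceed unstimulated scramble before interpreting any negative. During setup, omit tetrodotoxin for a clearer check, as total conductance may rise about twofold.
9. Call hits from confidence intervals against stimulated scramble, allowing for culture and multiple testing. Reject a peptide only when a valid run excludes a preset minimum reduction, and retest uncertain cases.

Even a good peptide will probably leave more than half of the conductance, so avoid severe hit thresholds. Examine any peptide that suppresses resting cells for toxicity or direct block. The supporting evidence is modest and comes from conventional recordings. Because harvesting may alter the response, validate both states on the instrument before screening.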